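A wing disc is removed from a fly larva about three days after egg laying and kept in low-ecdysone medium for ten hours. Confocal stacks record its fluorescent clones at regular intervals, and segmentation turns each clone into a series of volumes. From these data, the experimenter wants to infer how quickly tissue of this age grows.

Add adenosine deaminase at about 8.3 ng/ml from dissection onward. The reason follows from what is measured. Since dV/dt = gV, the rate is g = ln(V₂/V₁)/(t₂ − t₁), which reflects both tissue and surroundings. Adenosine can inhibit fly cell proliferation, and dissection separates the disc from the larval supply of enzymes that clear it. A falling g therefore need not be intrinsic. Evidence for the supplement is qualitative, so compare siblings given enzyme or vehicle before trying insulin. Longer growth with enzyme shows that the plateau depended on the medium.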